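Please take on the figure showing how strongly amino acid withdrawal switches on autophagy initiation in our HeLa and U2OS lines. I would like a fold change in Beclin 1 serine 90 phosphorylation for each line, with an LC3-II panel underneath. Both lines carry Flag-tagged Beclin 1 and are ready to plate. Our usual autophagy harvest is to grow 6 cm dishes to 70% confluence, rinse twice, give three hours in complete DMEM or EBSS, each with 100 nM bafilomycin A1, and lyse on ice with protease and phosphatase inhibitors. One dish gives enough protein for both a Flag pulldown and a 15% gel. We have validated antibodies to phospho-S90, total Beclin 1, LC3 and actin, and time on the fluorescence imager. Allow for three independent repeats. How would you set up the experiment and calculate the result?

A fold change depends as much on the fed sample as on the starved one, and our usual fed sample spends three hours in bafilomycin. That suits LC3-II, which I want to trap before it is degraded. But bafilomycin inhibits the lysosomal proton pump, which participates in amino acid signalling to mTORC1, so it can make fed cells look partly starved. If that raises basal S90 phosphorylation, I would understate the response, perhaps by different amounts in HeLa and U2OS. I am unsure how much this site would move, but having the drug in both dishes does not guarantee that its effect cancels. A phosphorylation readout needs no lysosomal block anyway.

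The medium is the other problem. Going from complete DMEM to EBSS removes serum and vitamins and may lower glucose, so I could not attribute the result to amino acids alone.

The remaining worries seem smaller. Tagged Beclin 1 may be expressed unequally between lines, but normalising to the total in each pulldown largely handles that. The inhibitors and cold lysis should preserve the phosphate. Three hours might miss an early peak, but it is a legitimate time point if the figure states it.

I will therefore add drug-free dishes and compare matched DMEM with and without amino acids, both containing dialysed serum. Each medium gets vehicle or 100 nM bafilomycin for three hours, making four dishes per line and 24 across three independent repeats. From the vehicle pulldowns, I will divide background-subtracted phospho-S90 by total Beclin 1, then divide starved by fed within each repeat. Each line will show its three values and their geometric mean, unless the fed band is indistinguishable from background, in which case I will show the normalised signals instead. Underneath will go LC3-II over actin from all four input lysates, with flux calculated as bafilomycin minus vehicle in each medium.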